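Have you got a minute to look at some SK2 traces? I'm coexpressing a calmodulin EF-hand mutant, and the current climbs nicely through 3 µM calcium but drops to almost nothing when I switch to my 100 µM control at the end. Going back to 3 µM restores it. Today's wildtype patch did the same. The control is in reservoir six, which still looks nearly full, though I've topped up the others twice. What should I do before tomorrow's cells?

Check line six, because from your description it probably isn't flowing. A reservoir that stays full suggests an airlock, pinched tubing or a stuck valve. If your bath is calcium-free, switching to a dead line lets it wash over the patch and close the channels, which would explain why wildtype does the same.

1. Collect from each line for a minute and compare volumes, switching as you would during a recording.
2. If six is slow, check that its valve opens, flush it with warm water and reprime. If that fails, replace the tubing or use a spare line.
3. If it flows normally, run some dye to check that the stream reaches the pipette position, then rinse well.
4. If delivery is fine, remake the solution, checking pH and calculated free calcium. Adding 100 µM total calcium to millimolar EGTA leaves almost none free.

On tomorrow's first wildtype patch, apply 100 µM through both six and a proven line. It should give about the same current as 3 µM, which already saturates wildtype SK2. Measure near -80 mV in symmetrical potassium, since high internal calcium can block outward current.

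Don't normalize existing recordings to that control. Your mutant may not saturate at 3 µM, so repeat any curves that lack a clear plateau.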